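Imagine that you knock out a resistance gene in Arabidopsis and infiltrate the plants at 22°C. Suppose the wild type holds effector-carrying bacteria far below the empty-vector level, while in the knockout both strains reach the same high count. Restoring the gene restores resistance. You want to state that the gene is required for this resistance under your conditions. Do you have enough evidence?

Remember when one temperature misleads us: a knockout still resists, and we call the gene dispensable. Col-0 without RPS4 does that at 22°C, helped by SNC1, yet is fully susceptible at 24°C. That result varies among labs, so you would check such a case at both temperatures yourself.

Now look at our knockout. The effector gives it no protection at all, while wild type resists. There is no surviving resistance to conceal the gene's role. So you have your answer. Report that the gene is required at 22°C in this accession.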